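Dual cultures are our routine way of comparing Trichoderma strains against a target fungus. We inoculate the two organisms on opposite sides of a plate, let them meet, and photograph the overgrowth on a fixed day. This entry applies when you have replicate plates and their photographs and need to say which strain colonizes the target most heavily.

1. Collect the entire target colony, including overgrowth and the layer touching the agar, because photographs miss dense growth and invasion from underneath.
2. Weigh, freeze and homogenize it, then extract a weighed portion, so that your sample represents every layer.
3. Run absolute qPCR against known standards with Trichoderma-specific, single-copy primers, so that counts are comparable between strains.
4. Multiply copies per reaction by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass), because each reaction samples only a fraction.
5. Compare log10 totals across plates, since each plate is one replicate.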